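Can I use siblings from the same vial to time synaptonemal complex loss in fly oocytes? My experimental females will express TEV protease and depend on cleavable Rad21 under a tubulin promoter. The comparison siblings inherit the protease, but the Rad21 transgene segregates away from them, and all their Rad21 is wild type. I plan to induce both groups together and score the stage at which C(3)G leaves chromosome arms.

The usual approach is to use induced siblings as the baseline, and it falls short when they carry cleavable Rad21 alongside a wild-type allele. Cutting the engineered protein then advances disassembly by around half the full amount, so the comparison understates the effect. That result is not consistent between labs, and anyone using such siblings should check them against uninduced females of the same genotype.

Your siblings don't inherit the cleavable transgene. TEV has no Rad21 target in them, so they cannot suffer that partial loss. Even if they have just one functional Rad21 copy, null/+ females have normal timing, as do wild-type females expressing TEV. Your siblings also share the induction treatment and protease exposure with the experimental flies, which makes them a useful comparison.

Go ahead with the sibling control. Induce and stain both groups together, score the slides blind to genotype, and report the difference in disassembly stage.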